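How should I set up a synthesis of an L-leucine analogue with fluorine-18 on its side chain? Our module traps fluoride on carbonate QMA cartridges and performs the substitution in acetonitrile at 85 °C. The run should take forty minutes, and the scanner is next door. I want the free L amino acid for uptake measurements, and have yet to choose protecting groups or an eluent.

Best answer: Most people would worry about decay, but forty minutes and a short walk are comfortable with a 110-minute half-life.

I would look at the forcing step, where your molecule offers more than one place to react. Such conditions can make near copies that survive purification. Sequencing libraries suffer from this when a primer yields convincing false tags, possibly because the copying enzyme acts on its free end too. Attaching a bulky group there suppresses them.

Your second site is the alpha proton. Base from the cartridge could remove it, producing D tracer that coelutes on an ordinary column and distorts apparent L uptake. The evidence comes from a few tyrosine derivatives, so for leucine this is a suspicion.

In those compounds, the precursor appears to matter more than the eluent. An N-Boc methyl ester nearly racemizes even with tosylate, whereas an N-trityl tert-butyl ester keeps over 99% ee even with hydroxide. Start with that second pair. If you elute with tosylate, use 4 mg of the tetrabutylammonium salt in 0.5 mL of methanol, and prepare the cartridge with 2 mL of water alone, since bicarbonate makes the eluate more basic. Then resolve a racemic standard by chiral HPLC and measure precursor and product, whose ee should match if the protection works.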